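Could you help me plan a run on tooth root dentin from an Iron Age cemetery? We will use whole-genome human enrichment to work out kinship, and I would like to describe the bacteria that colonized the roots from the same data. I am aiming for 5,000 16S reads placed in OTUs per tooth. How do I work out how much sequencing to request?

Budget from assigned reads measured after capture. In dentin, this workflow cuts the fraction of apparent 16S reads assigned to OTUs to about a quarter of its shotgun value or less, although the 16S proportion doesn't fall. Shotgun rates will therefore overpromise. Run a few libraries before and after enrichment, with equal read counts and identical processing. Calculate unique assigned reads per million sequenced, counting duplicates in the total, and compare profiles at equal assigned depth. Divide 5,000 by the captured yield to estimate the millions needed. Try extra depth only if the yield falls, confirming that it adds unique assigned reads.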